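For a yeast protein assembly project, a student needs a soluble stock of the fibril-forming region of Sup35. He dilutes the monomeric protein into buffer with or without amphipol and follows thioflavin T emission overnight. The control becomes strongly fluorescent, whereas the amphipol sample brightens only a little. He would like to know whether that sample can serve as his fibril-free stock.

Emission comes from bound dye, so signal is roughly proportional to fibril mass multiplied by accessible sites per unit mass. A small product cannot reveal which factor fell. Amphipol might prevent growth, or it might cover fibrils, as is suspected for Aβ42 but not established for Sup35.

He must therefore observe fibrils independently. He should compare several negative-stain electron microscopy fields from both samples at the same endpoint, with amphipol alone as a reference. Abundant fibrils disqualify the stock despite its dimness, while their absence supports suppression.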